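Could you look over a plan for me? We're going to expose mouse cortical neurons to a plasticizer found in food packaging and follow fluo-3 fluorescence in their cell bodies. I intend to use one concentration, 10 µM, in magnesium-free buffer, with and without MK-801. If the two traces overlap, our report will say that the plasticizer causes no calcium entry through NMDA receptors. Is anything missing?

Overlapping traces would leave entry unresolved. Cell-body imaging can miss substantial NMDA receptor influx in some cultured neurons, which is reason to check yours.

Run several concentrations. Wherever MK-801 leaves the somatic rise intact, measure ten-minute ⁴⁵Ca uptake with vehicle, plasticizer, MK-801 alone, and plasticizer plus MK-801. Subtract vehicle from plasticizer, and MK-801 alone from the combination, since the blocker can lower basal uptake. If the second difference is smaller, report NMDA receptor-dependent influx. If MK-801 reduces neither the somatic rise nor evoked uptake, report no detectable contribution at that concentration.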